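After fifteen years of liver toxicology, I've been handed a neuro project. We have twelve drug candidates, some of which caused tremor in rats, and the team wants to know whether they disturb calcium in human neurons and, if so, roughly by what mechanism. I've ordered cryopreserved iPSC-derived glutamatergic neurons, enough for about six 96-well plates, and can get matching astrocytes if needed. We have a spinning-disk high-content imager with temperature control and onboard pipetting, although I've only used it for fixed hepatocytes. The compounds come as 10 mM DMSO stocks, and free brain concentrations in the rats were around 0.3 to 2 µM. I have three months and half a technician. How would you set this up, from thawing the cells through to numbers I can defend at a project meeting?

I'd image spontaneous calcium activity in co-cultures, so order the astrocytes, which help networks mature. Following the supplier's thawing protocol, plate roughly 40,000 neurons and 8,000 astrocytes per well on PEI and laminin, using the inner 60 wells. Half-change BrainPhys-based medium two or three times weekly, and expect synchronous activity at three to five weeks.

Use one plate for optimisation, three from separate thaws for screening, and two for mechanism. Test 0.3, 2, 10 and 30 µM once per plate at a matched 0.3% DMSO, checking tolerance in the pilot. That leaves eight vehicle wells and two each for 100 µM 4-aminopyridine and 1 µM TTX.

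Load 2 µM Cal-520 AM for 45 minutes. Image at 37°C, 10x and 5 to 10 Hz for two minutes before dosing and 20 minutes after, staggering wells. Pipette slowly, as neurons lift easily. Check compound fluorescence and next-day viability.

Report resting fluorescence, event frequency, amplitude and synchrony against each well's baseline and vehicle, with plates as replicates. Predefine hits as reproducible, concentration-dependent changes beyond three vehicle standard deviations, and compare with free brain exposure.

Retest the best hits at two concentrations with TTX (firing), APV plus NBQX (glutamate receptors), calcium-free buffer (influx) and thapsigargin (stores). For these, measure cell bodies, neurites and the whole field separately, at 20x if needed, since cell bodies alone may show store release and miss NMDA receptor influx. If networks never synchronise, use KCl-evoked responses. Warn the team that a negative won't exclude tremor arising through GABAergic or cerebellar circuits.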